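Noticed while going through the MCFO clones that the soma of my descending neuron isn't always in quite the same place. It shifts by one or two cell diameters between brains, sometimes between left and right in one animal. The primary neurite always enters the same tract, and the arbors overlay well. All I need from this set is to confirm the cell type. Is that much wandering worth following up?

No, a shift of one or two cell diameters is ordinary variation. Fly somata sit in the cortex at the end of a long cell body fiber and get jostled as their neighbors pack around them during development. That happens independently on each side, so left and right often differ, and dissection and mounting add a little more displacement.

The features that identify the type are the ones you already have: the primary neurite enters the same tract, and the arbors occupy the same territory. If your preparations include the nerve cord, compare the axon's side, tract and terminal neuropils with the published description as you make the assignment, since related descending neurons can look alike in the brain.

I'd call these the same type, record the soma position as a region, and move on.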